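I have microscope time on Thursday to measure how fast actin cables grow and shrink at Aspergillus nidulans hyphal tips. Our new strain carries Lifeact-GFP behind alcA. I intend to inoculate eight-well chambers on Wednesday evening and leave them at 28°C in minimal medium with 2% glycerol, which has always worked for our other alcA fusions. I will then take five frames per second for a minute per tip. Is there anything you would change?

Change Wednesday's carbon source to 2% threonine plus 0.01% glucose, and keep the hyphae in it for imaging. Glycerol suits fusions such as GFP-tropomyosin, but Lifeact stabilizes actin at that expression level, so expect roughly sixfold slower elongation. Pairing the inducer with a little repressor yields less Lifeact and largely restores turnover.

Measure the glucose precisely, as 0.1% leaves almost no signal. Because the recipe is not widely validated, use spare wells to bracket 0.01% and pick the dimmest one with trackable cables. Look for lengths of 2–5 µm and rates around 0.4–0.6 µm/s.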